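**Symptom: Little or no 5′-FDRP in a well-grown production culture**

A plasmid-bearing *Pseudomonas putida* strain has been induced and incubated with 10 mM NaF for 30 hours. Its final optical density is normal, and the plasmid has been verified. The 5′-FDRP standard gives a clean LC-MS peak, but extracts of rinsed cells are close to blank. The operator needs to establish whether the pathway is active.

Recording "inactive" could condemn a working strain. Although charged, 5′-FDRP collects mainly in the medium under these conditions. Normal density can mask fluoride-associated membrane damage. The exact split and the roles of leakage and export remain uncertain.

**Remedy**

1. Inject cell-free medium first, against submicromolar standards. If it was discarded, repeat the culture, sampling before fluoride and around 2, 24, and 48 hours.
2. Analyze the rinse and cells too. Measure recovery with spikes, adding them to pellets before extraction.
3. Compute concentration × volume ÷ recovery for each fraction, on an equal culture basis. Judge the pathway by the sum per dry weight.
4. Report medium ÷ sum as the extracellular share. If the cells are below the quantification limit, use that limit and label the share a lower bound.

**Confirmation**

Stain producers and nonproducers with propidium iodide after 24 hours in 10 mM NaF, 10 mM NaCl, or unsupplemented medium. Higher fluorescence per OD exclusively with NaF indicates damage from fluoride.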